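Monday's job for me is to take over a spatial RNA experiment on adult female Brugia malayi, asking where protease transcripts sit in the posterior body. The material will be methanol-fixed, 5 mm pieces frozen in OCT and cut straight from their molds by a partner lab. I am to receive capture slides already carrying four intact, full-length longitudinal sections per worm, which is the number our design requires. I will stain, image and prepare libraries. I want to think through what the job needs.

These maps arise when RNA from a thin slice of tissue binds to position-barcoded probes beneath it. The cryostat's contribution is to put a continuous length of worm over those probes.

With thin, methanol-fixed filarial worms, that can be the awkward part. If I were being given blocks, I would re-embed each piece onto flattened OCT on the chuck, since people who cut these worms find intact lengthwise sections easier to get that way, though that is experience and not a tally. Leveling the worm probably accounts for it, with firmer support from fresh OCT as the other candidate.

But my slides will arrive with all the complete sections we need. Whether the obstacle is tilt or poor support, its effect is to make such sections harder to obtain, and these will already have been obtained. Sections from an original block give usable spatial data, so there is nothing for me to correct or have recut.

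I will stain and image the slides, then make the libraries by our standard protocol.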